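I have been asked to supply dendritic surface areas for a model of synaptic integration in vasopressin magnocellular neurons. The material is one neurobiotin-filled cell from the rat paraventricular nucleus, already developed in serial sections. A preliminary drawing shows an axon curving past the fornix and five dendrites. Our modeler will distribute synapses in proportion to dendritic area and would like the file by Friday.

Before measuring, I need to know whether those five really are dendrites. These cells can have two to four axon-like processes, and any that were called dendrites by default would receive synapses in the model.

I will list everything leaving the soma and proximal dendrites at 100×, confirm each origin through focus, and follow each process to its end. Beaded fibers that pass the fornix and turn toward the median eminence are main axons, and their branches are collaterals. Independent processes count as axon-like if they contain vesicular glutamate transporter 2, run far at constant diameter, or branch extensively into thin strings of beads. Beading alone will not decide it, so short beaded twigs on dendrites stay unclassified.

If a fiber vanishes at a myelinated tract, I will look farther along it and mark any connection as inferred.

The modeler will get separate counts for each class, and dendritic area with and without the twigs. The evidence for extra axons is thin and mostly light microscopic, so the preliminary drawing may yet prove right.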